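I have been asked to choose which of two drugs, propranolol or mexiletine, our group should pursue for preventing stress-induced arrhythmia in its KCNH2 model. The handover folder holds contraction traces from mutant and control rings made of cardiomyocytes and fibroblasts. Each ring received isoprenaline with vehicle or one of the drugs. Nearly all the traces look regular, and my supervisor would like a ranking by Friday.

Before ranking protection, I need something to protect against, and even the vehicle rings stay regular. That could be a false negative. KCNH2 also acts in sympathetic neurons, whose hyperactivity may supply the trigger, while isoprenaline alone can smooth the rhythm. Propranolol would look effective here simply because it blocks the agonist we added.

So I need mutant sympathetic organoids fused to mutant rings, alongside all-control tissues and healthy rings bearing mutant neurons. That means about twelve weeks, including six of coculture. I'll cast extras, since roughly a third may not respond.

I'll record a baseline, apply 30 µM nicotine under 100 nM atropine, and calculate the interbeat standard deviation over the first 30 seconds, checking that any rise reflects irregular beats. Then I can test 1 µM propranolol pretreatment, and 50 µM mexiletine before a second nicotine challenge. Repeating nicotine without mexiletine will show whether desensitization is imitating rescue.

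Propranolol may slow beating yet leave the irregularity. Mexiletine may suppress it, but it affects both cell types, and this concentration exceeds clinical levels. On Friday I'll explain why these files cannot support a ranking.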